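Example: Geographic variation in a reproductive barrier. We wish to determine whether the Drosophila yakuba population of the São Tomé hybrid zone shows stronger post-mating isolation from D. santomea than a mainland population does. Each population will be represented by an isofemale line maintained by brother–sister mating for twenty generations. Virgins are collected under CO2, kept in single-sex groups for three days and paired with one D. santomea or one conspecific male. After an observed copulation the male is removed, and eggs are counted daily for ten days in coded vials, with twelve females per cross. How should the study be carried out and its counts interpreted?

Let's walk a female through the procedure. Carbon dioxide immobilises her, but also briefly disturbs her physiology, while the pad chills and dries her. Brief exposure followed by three days' recovery should leave little effect. Single-sex housing preserves virginity, and aspirating the male away avoids anaesthetising her while she stores sperm. The code stays outside the vial, and fresh food provides both nutrition and a laying surface, so we keep yeast and moisture uniform. None of this should selectively depress one population's heterospecific cross.

Her eggs need more thought, because females also lay unfertilised ones. If sperm run out early, total counts could understate the barrier, so we keep the vials and score hatching, remembering that unhatched eggs can include dead hybrids.

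Sibling mating also does more than standardise her. General inbreeding depression largely cancels when we compare heterospecific with conspecific output within each line. But chance fixation of alleles affecting sperm retention or responses to seminal fluid does not cancel. An ordinary difference between lines could be as large as the geographic effect, and twelve females resample essentially one genotype.

We should therefore run the crosses with several independent lines per population, using the same D. santomea stock and conspecific males from other lines. We calculate isolation as one minus the heterospecific-to-conspecific egg ratio, and test the population-by-male-species interaction against variation among lines. Consistently greater isolation on São Tomé would support a stronger barrier, compatible with reinforcement. With one line each, we can conclude only that those two lines differ.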